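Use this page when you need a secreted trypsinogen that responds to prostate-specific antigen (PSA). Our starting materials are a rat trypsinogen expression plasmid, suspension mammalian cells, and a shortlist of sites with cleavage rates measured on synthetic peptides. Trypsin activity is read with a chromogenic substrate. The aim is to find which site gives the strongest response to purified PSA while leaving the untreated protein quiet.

1. Insert each site between the intact acidic propeptide and mature trypsin, keeping the signal peptide first. Simply replacing the propeptide can lower expression and cut activity roughly fourfold, making a good site look useless.
2. Align the cut with the exact mature N-terminus, which activity requires. Tag the C-terminus to keep that junction clear.
3. Log yield and activity per milligram separately, because a drop in both suggests a scaffold problem. Include a matched version without the propeptide, since the benefit has been established in few settings.
4. Follow activation with and without PSA until it levels off, usually within several hours, so that you do not score an unfinished reaction.
5. Compare sites by treated Vmax divided by untreated Vmax, which accounts for background activity.
6. Immunoblot for propeptide loss and sequence the N-terminus to establish where PSA cut.
7. Challenge the winner with other proteases expected in your samples. Enterokinase still activates it, so samples containing that enzyme are unsuitable. Serum inhibitors can prevent activation by PSA.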